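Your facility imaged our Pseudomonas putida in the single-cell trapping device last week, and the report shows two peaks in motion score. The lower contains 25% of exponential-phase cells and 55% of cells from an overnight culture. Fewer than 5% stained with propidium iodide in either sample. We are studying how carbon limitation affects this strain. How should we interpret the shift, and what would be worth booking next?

The shift most likely reflects reduced motility in the overnight culture, but it doesn't establish that 55% of those cells are poor swimmers. Active cells in tight traps can lodge against a wall or alternate between vigorous motion and slow spells, so the shift could mean more time spent slow, more cells that stay slow, or both. Stationary-phase cells are also usually smaller, which changes both their fit and their signal. The propidium iodide result argues against widespread membrane damage, but says little about energy supply. An overnight culture also differs in oxygen, pH and density, so carbon limitation isn't yet isolated as the cause.

I would book the following, in this order.

1. Start with free-swimming tracking of both samples in a chamber about 100 µm deep, using three independent cultures and a few hundred cells each. A similar shift there confirms a motility change, while its absence points to the traps.
2. Test carbon directly by gently transferring exponential cells into minimal medium with and without carbon, sampling at about 0, 1, 4 and 24 hours. Then add carbon back. Recovery within minutes suggests energy limitation, whereas slower recovery suggests rebuilding flagella, which a flagellar stain can check.
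3. Return to the traps if you need individual histories, recording for five to ten minutes with a fixed-cell control. Score sliding 5-second windows to see whether your strain switches levels, and report time spent slow separately from the fraction of cells that stay slow.

Before booking, ask for cell lengths from the existing movies, since score tracking size would flag a geometric effect. Image starved cells in their own medium, because fresh medium may revive them.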